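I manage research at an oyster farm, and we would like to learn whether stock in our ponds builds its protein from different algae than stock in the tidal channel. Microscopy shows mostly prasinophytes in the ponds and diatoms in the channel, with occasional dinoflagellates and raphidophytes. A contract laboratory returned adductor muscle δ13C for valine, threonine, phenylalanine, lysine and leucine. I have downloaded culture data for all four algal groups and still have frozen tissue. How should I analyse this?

Start by asking the laboratory for isoleucine. It is tempting to trim the culture table to your five compounds and carry on, but that is likely to merge diatoms with prasinophytes, the two foods you most need to distinguish. The identity of the missing compound is what counts: these four groups stay apart when lysine is left out instead.

1. Find out whether the existing runs contain a clean, calibrated isoleucine peak. If they do not, steps 2 and 3 will show whether rerunning your frozen tissue is worthwhile.
2. Prepare two culture tables, one with your five amino acids and one with isoleucine added. In each, calculate centred value = δ13C − that sample's panel mean. Then remove one centred column, which is redundant because each row totals zero.
3. Run a linear discriminant analysis on each table with leave-one-out cross-validation. Look at how often diatoms are called prasinophytes and the reverse, then inspect the other pairs. Good results elsewhere can prop up overall accuracy. Evidence for the overlap is limited to one library, so let your own confusion matrices settle it.
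4. If the pair separates only with isoleucine, get that measurement. Centre the oysters over the same six compounds and classify them with the full model.
5. If you cannot get it, report a combined diatom and prasinophyte source. That will not answer your question, so compare each centred amino acid directly between pond and channel oysters. A difference would suggest different protein sources without identifying the algae responsible.
6. Plot any classified oysters alongside the cultures and flag those distant from all clusters. Ponds can contain cyanobacteria and other foods missing from your reference, and the model will force those oysters into a listed group anyway.

Describe the outcome as which alga each oyster most resembles. It will not give you the percentage of each alga eaten.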